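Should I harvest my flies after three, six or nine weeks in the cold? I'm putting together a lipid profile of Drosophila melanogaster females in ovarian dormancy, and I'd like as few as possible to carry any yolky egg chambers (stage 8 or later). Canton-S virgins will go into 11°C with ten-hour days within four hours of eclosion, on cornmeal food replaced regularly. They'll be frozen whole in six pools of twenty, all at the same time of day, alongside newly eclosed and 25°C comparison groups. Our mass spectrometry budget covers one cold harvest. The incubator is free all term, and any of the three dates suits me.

At 11°C with short days, females chilled within four hours of eclosion start with previtellogenic ovaries, and most should stay that way for some time. Dormancy in Drosophila melanogaster is shallow, however, and is better treated as a severe slowing of oogenesis than as a permanent block. Canton-S females can begin depositing yolk while still in the cold, so extra weeks give more of them the chance to reach stage 8. Some early yolky chambers may be resorbed, but that is no reason to count on cleaner ovaries later, particularly as any mature eggs can be retained by virgins.

The strongest argument for waiting is that the lipid profile might still be settling at three weeks. Membranes adjust to cold over days to a couple of weeks, though, so much of that change should be complete. Larval fat cells carried into adulthood may clear slowly at this temperature, which leaves some risk of a residual juvenile signature, but your newly eclosed group will help you recognise it. Six or nine weeks would add ageing and possible selection among survivors, while working against the one criterion you have specified.

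The other likely sources of variation are already handled. Regular food replacement guards against starvation on dried medium, virginity removes the stimulus of mating, and a fixed collection time controls daily lipid rhythms. Freezing whole flies does hide their ovarian state, and a few egg-bearing females could contribute appreciable lipid to a pool of twenty. That makes the earliest date more attractive. A pilot comparing all three dates would take most of the term and be unlikely to reverse the choice.

Harvest at three weeks. Keep about thirty extra females in the same vials and dissect them on the harvest day, before committing the mass spectrometry budget. If yolky chambers are rare, submit the pools and report that fraction. If they are common, verify the incubator temperature and repeat the induction, since leaving the flies longer is unlikely to help.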